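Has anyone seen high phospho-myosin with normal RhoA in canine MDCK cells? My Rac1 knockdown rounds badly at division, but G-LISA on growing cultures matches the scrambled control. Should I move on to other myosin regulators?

Test G2 first. Rac1 loss can raise RhoA just before mitosis, and mixed cultures dilute this: a doubling in a tenth of cells would read as 1.1-fold. Compare both lines asynchronously, after a double thymidine block, and after G2 arrest with about 9 µM RO-3306 for 16–20 hours. Verify enrichment by DNA content. Lyse G2 cells as the block ends, because released lines may reach mitosis at different times. The evidence comes from one drug-synchronized model, so also check whether Y-27632 restores rounding in your unsynchronized cells.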